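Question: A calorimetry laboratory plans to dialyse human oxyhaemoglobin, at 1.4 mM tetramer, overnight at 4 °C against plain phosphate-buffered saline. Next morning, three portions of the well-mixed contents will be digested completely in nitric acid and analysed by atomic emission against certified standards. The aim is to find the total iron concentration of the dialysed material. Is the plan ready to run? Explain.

Model answer: A reactive material is left standing for hours, so some may turn into something else. This happens when a polymerase, still active during a DNA clean-up, converts spare primers into dimers. Such change misleads only if the measurement distinguishes the original form from its products.

A binding titration does distinguish them. Millimolar oxyhaemoglobin dialysed in this way can give a falsely flat calorimetric trace, probably because its own oxidants damage the binding surface.

This assay, however, counts iron atoms after the protein has been destroyed. Oxidising the haem or side chains neither creates nor removes those atoms, and the quantity wanted is whatever the bag holds after dialysis. The plan is ready, and the haemoglobin can be dialysed in plain buffer as written.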